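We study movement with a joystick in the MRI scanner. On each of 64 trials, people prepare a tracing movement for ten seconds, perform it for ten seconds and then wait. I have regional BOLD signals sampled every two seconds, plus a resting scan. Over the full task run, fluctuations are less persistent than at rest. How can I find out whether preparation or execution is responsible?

Join each phase's ten-second segments in order. Cut rest into ten-second pieces too, shuffle them and match the total length. Apply detrended fluctuation analysis with quadratic detrending, fitting log fluctuation against log window size over the same short, straight range throughout.

Expect joining itself to lift both exponents above the intact task value, towards segmented rest, and check whether it does with your timing. Such a rise would not show that either phase is restful. Compare preparation, execution and segmented rest within each region, where phase differences can survive even when brain averages look alike.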